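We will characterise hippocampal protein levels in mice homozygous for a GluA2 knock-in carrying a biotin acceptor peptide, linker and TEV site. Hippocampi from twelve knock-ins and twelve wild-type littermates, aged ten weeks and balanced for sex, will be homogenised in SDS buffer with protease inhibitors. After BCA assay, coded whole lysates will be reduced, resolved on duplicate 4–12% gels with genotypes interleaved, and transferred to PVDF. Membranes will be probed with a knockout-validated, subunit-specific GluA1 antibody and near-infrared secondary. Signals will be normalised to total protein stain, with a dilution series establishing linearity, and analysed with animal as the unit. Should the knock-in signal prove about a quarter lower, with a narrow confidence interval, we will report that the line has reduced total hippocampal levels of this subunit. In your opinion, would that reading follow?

Start with a GluA1 molecule in a knock-in neuron. It is made from an unaltered gene, but often assembles with GluA2, which now carries the tag. If that partner is scarcer or handled differently, GluA1 could be retained or degraded. A fall in GluA1 is therefore biologically plausible, and we need to ask whether anything else could weaken its band.

Could the tag hide the antibody's target? That would matter if we were detecting the modified protein, but our antibody recognises GluA1, whose sequence is unchanged. SDS and reduction also separate the subunits before detection, so tagged GluA2 cannot plausibly shield it. Knockout validation and subunit specificity make a contribution from GluA2 unlikely. We use no streptavidin or TEV cleavage, so neither biotinylation nor cutting efficiency enters the measurement.

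Could the molecule simply have moved? Whether it sits at a synapse, in an endosome or in the endoplasmic reticulum, it goes into the same SDS homogenate. We load whole lysate, so redistribution should not masquerade as loss. During dissection its phosphorylation may change quickly, but its abundance should change much more slowly, and denaturation with protease inhibitors limits later breakdown. Membrane proteins can aggregate or transfer incompletely, yet the same GluA1 sequence receives the same treatment in both genotypes, with lanes interleaved.

Finally, we ask whether brightness tracks amount. The dilution series establishes that it does over the working range, and total protein staining avoids relying on a housekeeping protein that the knock-in might alter. Littermates matched for age and balanced for sex provide the appropriate comparison. The result would not establish surface expression, synaptic function or GluA2 abundance, but your claim concerns only the total amount of the subunit probed.

I would go ahead as planned. I am confident that the risk of a technical artefact is low, and that such a result would support reporting about a quarter less total hippocampal GluA1, relative to total protein, in this line at ten weeks.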